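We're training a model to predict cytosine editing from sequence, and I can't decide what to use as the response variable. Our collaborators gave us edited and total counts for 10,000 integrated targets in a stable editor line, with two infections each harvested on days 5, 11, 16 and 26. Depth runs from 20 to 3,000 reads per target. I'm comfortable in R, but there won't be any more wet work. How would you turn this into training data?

I'd use the edited and unedited counts as a beta-binomial response, keeping one row per target and infection. That gives shallow targets appropriately less weight without letting the deepest ones dominate. The main decision is which days to include, and I'd expect to pool days 11 and 16. Editing may still be rising on day 5, and with a constitutive cytosine editor it can fall and become noisier from about three weeks, possibly because cells with little activity outgrow edited ones.

1. Plot the time courses, since timing may vary by cell line, grouping targets by editing in one infection and plotting the other. Check agreement between infections and between days using targets with at least 100 reads in every sample compared.

2. Choose consecutive days that agree well and have near-maximal editing, dropping day 26 if editing or agreement falls. Sum edited and total counts across those days within each infection, since harvests from one culture aren't independent replicates.

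3. Keep the 20-read observations for training, but flag targets whose infections disagree far beyond sampling error. Ask your collaborators whether "edited" means any C-to-T change or one specific C, since that defines what you're predicting.

4. Fit a baseline in glmmTMB, using cbind(edited, total - edited) as the response and family = betabinomial(). Include infection, C position, neighboring bases and guide GC content, plus a random intercept for target.

5. Split by target, keeping all its rows and any closely related sequences in the same fold to prevent leakage. Evaluate on well-covered targets, with replicate agreement as a rough benchmark.

If your learner needs one number per target, as in a typical xgboost regression, check that the infections agree over your chosen days, pool them and use log((edited + 0.5) / (unedited + 0.5)). Weight by depth, capped at a few hundred reads.

If editing rises smoothly across all four days and the infections still agree on day 26, a rate is a good alternative that uses more of the data. Fit p(t) = A * (1 - exp(-k * t)) to the counts, with a shared plateau A per infection, and train on log(k). Four time points won't reliably support a separate plateau for every target. Whichever you choose, expect rankings to transfer to other cell lines better than absolute percentages.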